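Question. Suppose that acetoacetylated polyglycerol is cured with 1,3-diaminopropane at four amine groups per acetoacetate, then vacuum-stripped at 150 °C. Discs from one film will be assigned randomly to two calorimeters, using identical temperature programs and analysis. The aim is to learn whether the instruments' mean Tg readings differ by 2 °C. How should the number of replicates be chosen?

Model answer. Unevenness across the film is the obvious worry, but random assignment prevents it from systematically favouring either instrument.

The large reactant surplus also draws attention, since overdriving a reaction can favour unproductive routes. Here, singly attached diamine probably forms six-membered aminals that survive stripping without crosslinking, putting Tg below its peak near stoichiometry. That misleads when the reading is taken as the best that the formulation can achieve. These instruments, however, sample the same film, so any depression is common to both and cancels in their difference.

Keep the recipe and size the comparison normally. Run about five discs on each instrument to estimate the standard deviation, s, in degrees. For 80% power at 5% significance, allow roughly 16s²/2² discs per instrument, and report the mean difference with its confidence interval.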